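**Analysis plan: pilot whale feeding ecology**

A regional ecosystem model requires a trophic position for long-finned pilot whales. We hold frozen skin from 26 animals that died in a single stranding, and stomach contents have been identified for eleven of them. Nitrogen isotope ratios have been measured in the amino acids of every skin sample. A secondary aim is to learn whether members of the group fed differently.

Because glutamic acid–phenylalanine estimates tend to run low in cetaceans, we will test proline: TP = 1 + (Pro − Phe − 3.1)/4.5. Although plausible in Norwegian killer whale skin, it performs unevenly elsewhere and can misrank species.

We will therefore first compare it with one plus the diet-weighted prey TP from the stomachs. A large mismatch will exclude it from the model. Comparisons will involve only this population's skin.

Modest dietary differences will be sought by clustering multi-amino-acid profiles, labeled from stomach contents, since threonine is an unreliable substitute.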